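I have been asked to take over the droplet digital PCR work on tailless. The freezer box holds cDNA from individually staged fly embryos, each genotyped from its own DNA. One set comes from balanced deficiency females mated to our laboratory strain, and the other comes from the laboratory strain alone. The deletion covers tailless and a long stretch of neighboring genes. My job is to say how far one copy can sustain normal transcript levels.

First I need embryos that inherit the deletion from their father and have laboratory-strain mothers, as the controls do. Those will provide the number I report.

The frozen samples cannot settle this, because their mothers differ. Although tailless is zygotic, its transcription depends on what is loaded into the egg, and a female missing one copy of all those neighbors may load it differently. If that lifts expression, I could mistake partial recovery for full recovery. Digital PCR would count the extra molecules faithfully without telling me why they were there.

I will scan the interval for maternal genes, then collect both cross directions and fresh controls together. For each direction I will take R as the one-copy mean over the two-copy mean, with recovery equal to 2R − 1. I will bootstrap whole embryos for intervals on the ratios and the gap between them.

I cannot predict that gap, since little is known across deficiencies. If it is convincingly small, direction hardly matters. Otherwise, I will show both values and rely on the paternal one.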